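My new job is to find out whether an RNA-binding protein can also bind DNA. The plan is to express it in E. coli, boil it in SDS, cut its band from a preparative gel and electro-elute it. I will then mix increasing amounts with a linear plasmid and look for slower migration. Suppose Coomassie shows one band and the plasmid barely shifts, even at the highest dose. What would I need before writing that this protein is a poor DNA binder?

Above all, I need to know that the protein is free of bacterial RNA, and Coomassie can't tell me that. Human coilin runs as one protein band yet keeps both RNA and DNA through boiling in SDS, SDS-PAGE and electro-elution. Its RNA interferes with DNA binding, so that a partial shift becomes complete after RNase. Survival through SDS and masking are established only for coilin, but various RNA-binding proteins carry RNA over, so I'll assume mine might.

First I'll split one stock. One portion gets 0.5 units of RNase A and 20 units of RNase T1 per 500 ng of protein, for 30 minutes at 37°C, before it meets the plasmid. That clears visible RNA from human coilin, and I can adjust from there. The other portion gets the same incubation without enzymes. Both go on one gel against the same probe.

Besides free probe, I need two more lanes. One holds probe with the RNases alone, since RNase A can bind DNA. The other holds treated protein with no probe, since bacterial DNA survives the digest and could pass for a shifted band.

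Then I have to check the digest itself, because with some proteins RNase leaves RNA behind or causes precipitation. I'll confirm that my protein is still in solution and that a stained agarose gel shows no RNA. After removing digestion products, I'll look for an A260/280 of roughly 0.5–0.7, remembering that leftover DNA pushes it up too.

If the digest fails, I'll try anion exchange, or else on-column washes with 4–8 M urea and then refolding. Each strips most RNA from at least one other protein, though neither is established as restoring DNA binding, and I'd repeat my checks afterwards.

I'll write "poor binder" only if soluble, RNA-free protein still barely moves the plasmid.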